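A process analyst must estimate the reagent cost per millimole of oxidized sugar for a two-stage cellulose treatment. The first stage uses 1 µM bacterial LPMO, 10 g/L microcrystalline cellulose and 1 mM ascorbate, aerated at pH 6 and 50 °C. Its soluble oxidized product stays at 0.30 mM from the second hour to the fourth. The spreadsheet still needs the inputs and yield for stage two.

The usual estimate replenishes both enzyme and ascorbate, but unnecessary ascorbate can lower yield, probably through peroxide damage. Each cleavage consumes about one ascorbate, so:

Remaining ascorbate ≈ initial ascorbate − soluble product − bound product − side losses.

Up to 0.70 mM therefore remains, and fresh enzyme alone may restart production. Because losses are unknown and enzymes differ, give stalled portions enzyme, ascorbate, both or nothing, at the original doses. Compare dilution-corrected gains after 20 hours. Cost stage two from the measured gain, including ascorbate only if it improves on enzyme alone.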